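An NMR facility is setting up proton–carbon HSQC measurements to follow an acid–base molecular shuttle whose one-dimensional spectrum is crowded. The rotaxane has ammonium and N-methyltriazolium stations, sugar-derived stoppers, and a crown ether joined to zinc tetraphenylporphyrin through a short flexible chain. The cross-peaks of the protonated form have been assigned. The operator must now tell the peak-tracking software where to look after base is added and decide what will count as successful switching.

**Question 1. Where should the software look for the N–CH₃ cross-peak, and why?**

It should look about 0.6 ppm downfield of the starting position on the proton axis, with a generous margin. An upfield window copied from undecorated shuttles would probably miss it.

The likely cause is that charge attraction and π-stacking hold the protonated dication in a compact fold, where the porphyrin shields the unoccupied triazolium. Even a short linker can make the necessary turn. Deprotonation brings the crown onto the triazolium and disturbs this contact, so the methyl loses more shielding than it gains. HSQC reports the same proton shifts as a one-dimensional experiment, so the reversal applies equally. It makes no prediction for the carbon axis.

**Question 2. How should the operator establish that switching occurred?**

She should record both states in the same solvent at the same temperature and calculate Δδ = δ(after base) − δ(before base) for three other reporters. The triazolium C–H should give roughly +1.5 ppm, its adjacent CH₂ roughly +0.7 ppm, and the methylenes beside the ammonium roughly −1.2 ppm. When these agree, she should accept the switch. A downfield methyl is then no reason to reject the run or add more base.

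**Question 3. How secure is the explanation, and how could she test it?**

It depends mainly on computed structures and is less certain than the direction of the shift. She can first switch a porphyrin-free version, expecting an upfield methyl change, and then inspect the original compound for movements of 0.1–0.4 ppm remote from either station. If geometry is needed, she should run repeated CREST searches on both states, retaining closed, half-open and open conformers. She should rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation), weight them by exp(−ΔG/RT), and check whether the populated dication structures shield the methyl.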